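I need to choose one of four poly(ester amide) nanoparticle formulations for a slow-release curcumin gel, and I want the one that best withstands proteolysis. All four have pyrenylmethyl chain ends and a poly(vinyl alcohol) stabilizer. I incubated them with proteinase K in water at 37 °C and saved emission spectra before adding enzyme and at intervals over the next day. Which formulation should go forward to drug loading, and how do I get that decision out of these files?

In such particles, pyrene's band ratio starts water-like, near 0.61, and rises with degradation to about 0.67–0.69. Calculate R = I(387 nm)/I(376 nm) throughout each run and subtract the intact value. Among formulations that show a clear rise, choose the one that peaks latest. Do not choose the smallest final change, because R can partly fall back, making a rapidly digested formulation look resistant. The peak precedes complete degradation, so it is no release lifetime. Evidence covers few polymers, so confirm each direction with an alkali-hydrolysed sample.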